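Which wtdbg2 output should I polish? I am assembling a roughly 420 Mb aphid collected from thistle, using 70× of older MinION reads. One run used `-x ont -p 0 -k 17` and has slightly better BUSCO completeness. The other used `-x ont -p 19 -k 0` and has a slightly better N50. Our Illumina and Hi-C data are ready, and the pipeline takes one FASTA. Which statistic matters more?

You may not have to choose. Your first command seeds on plain k-mers and your second collapses homopolymers. These can succeed in different parts of the genome, so picking either could cost you genes and joins.

Open the two BUSCO `full_table.tsv` files, produced with identical settings, and collect the unique IDs marked Complete or Duplicated. Count those present only in the lower-scoring run and divide by the size of the lineage set. That is about the most completeness merging could add, and the summary percentages cannot reveal it. Align the assemblies too, looking for contigs that cross each other's breaks.

If the second run adds nothing, use the first. Otherwise, try quickmerge with the first as query, `-ml 10000`, and `-l` close to the second's N50. Retain the output if it is more complete and contiguous than both at the same polishing stage, with sensible size and duplication. Then polish, purge haplotigs, and check it against Illumina k-mers and Hi-C.

Experience with this is narrow, so try Flye too. It can win outright.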